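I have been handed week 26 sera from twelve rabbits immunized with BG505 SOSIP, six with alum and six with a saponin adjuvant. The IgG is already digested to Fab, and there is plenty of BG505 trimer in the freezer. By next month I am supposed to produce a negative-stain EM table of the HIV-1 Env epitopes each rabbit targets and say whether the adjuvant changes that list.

The comparison will rest on the empty cells, so can I trust them? With BG505 alone, I can't. The immunogen can miss antibodies that a related trimer reveals, especially at conserved gp41 sites. Perhaps dominant strain-specific binders obscure them, though that explanation is untested.

So I need a second stable, native-like clade A trimer that these rabbits never received. I'll check that it conserves the fusion peptide and gp41 glycan sites and binds the sera in ELISA. Then I'll split every rabbit's Fab, incubate 0.5–1 mg overnight with 15 µg of each trimer separately, run size exclusion and collect similar particle counts.

My table needs epitopes and trimer disassembly for each probe, plus the union of epitopes as each rabbit's minimum repertoire. BG505 stays in because the relative may miss gp120 responses. I'll compare adjuvants on each probe and on the union. A difference that vanishes may only reflect detectability.

The evidence for this is thin, so I'll repeat some BG505 complexes to gauge sampling variation. Empty cells will read "not detected with these probes."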